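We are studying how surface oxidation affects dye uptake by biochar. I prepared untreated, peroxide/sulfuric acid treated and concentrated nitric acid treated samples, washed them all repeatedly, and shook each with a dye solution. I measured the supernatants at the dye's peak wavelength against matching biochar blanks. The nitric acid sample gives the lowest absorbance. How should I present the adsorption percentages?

The nitric acid treatment stands out. Despite washing, such char can release fragments that seem to bind dye in solution, moving its peak roughly 35 nm to longer wavelengths. Your lowest reading may therefore exaggerate uptake, and blanks remove only the fragments' color.

Before presenting percentages, overlay full blank-subtracted spectra on a dye-only spectrum, and compare dye spiked into each solid-free blank with standards. Where position, shape and response match, use 100 × (control concentration − residual concentration)/control concentration. Where the band shifts, report that, give no percentage, and leave the sample unranked.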